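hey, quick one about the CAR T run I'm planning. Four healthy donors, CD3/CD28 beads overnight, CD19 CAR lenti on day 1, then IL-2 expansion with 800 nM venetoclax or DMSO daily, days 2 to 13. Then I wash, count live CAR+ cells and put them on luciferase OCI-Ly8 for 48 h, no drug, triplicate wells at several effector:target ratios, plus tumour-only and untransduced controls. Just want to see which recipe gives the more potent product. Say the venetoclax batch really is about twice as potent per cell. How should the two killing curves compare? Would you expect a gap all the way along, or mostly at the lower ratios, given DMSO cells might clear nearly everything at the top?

Luciferase reports surviving tumour, so killing tops out at 100%, and doubling potency per cell acts like doubling the effectors. The venetoclax curve should therefore sit one twofold step to the left on a log E:T axis. Yes, the gap will close at the top if DMSO cells clear nearly everything, but that won't hide the difference across a titration. Expect the widest gap at low to middle ratios, narrowing again where neither batch kills much. As a rough illustration, 20%, 50% and 95% killing would become 36%, 75% and over 99%. Use twofold dilutions spanning half-maximal killing and compare within donors. Venetoclax cells should reach 50% at about half the ratio.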